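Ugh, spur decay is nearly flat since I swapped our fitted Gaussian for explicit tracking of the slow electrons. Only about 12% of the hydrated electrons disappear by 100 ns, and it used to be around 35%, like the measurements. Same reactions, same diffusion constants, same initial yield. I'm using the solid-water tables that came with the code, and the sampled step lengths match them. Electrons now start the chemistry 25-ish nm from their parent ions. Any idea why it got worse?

Your electrons are starting too far out, most likely because the solid-water elastic cross sections randomize direction too slowly for the liquid, especially below 20 eV. Fitted distributions typically give mean separations of 6–9 nm. At 25 nm, most electrons escape their OH and hydronium partners, so the decay flattens. Matching step lengths only shows that you sample the tables correctly.

Check the tracking too. Make sure phonon and vibrational losses are actually deducted, and that the old Gaussian displacement isn't still added afterward. Then plot displacement against remaining energy. If much of it builds up below about 0.2 eV, where the tables are extrapolated, try a higher cutoff or a trapping step.

For a quick confirmation, shrink the existing electron displacements to a third and rerun only the chemistry. If the loss returns to around 35%, switch to liquid-derived elastic mean free paths with their matching angular distributions, keeping the ice vibrational losses. Rescaling the ice tables is unlikely to fix all energies. Evidence on the ice versus liquid difference is mixed, so this may not hold everywhere. Check against photoinjection distances below 2.5 eV, your fitted separations and scavenger yields. If 5–15 eV electrons still travel too far, try ending tracks locally by transient anion capture, treating its strength as a calibration.

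If spur kinetics are all you need, I'd track down to about 7 eV and go back to your Gaussian from there. It is constrained by liquid-water data and perfectly defensible.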